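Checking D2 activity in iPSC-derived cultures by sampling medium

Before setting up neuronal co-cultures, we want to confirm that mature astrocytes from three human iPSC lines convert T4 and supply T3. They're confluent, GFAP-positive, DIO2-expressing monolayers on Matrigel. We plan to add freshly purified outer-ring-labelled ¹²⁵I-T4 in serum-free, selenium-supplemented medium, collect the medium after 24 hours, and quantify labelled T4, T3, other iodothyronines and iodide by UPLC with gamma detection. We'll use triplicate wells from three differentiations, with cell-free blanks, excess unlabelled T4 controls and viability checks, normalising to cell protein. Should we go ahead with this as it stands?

The main thing to consider is whether the medium will fairly report a reaction that happens inside the cell. D2 sits in the endoplasmic reticulum, so T4 has to enter and T3 has to leave before you see it. Some T3 will remain in the monolayer or stick to Matrigel and plastic, making the medium an underestimate of total production. But astrocytes have thyroid hormone transporters, 24 hours allows ample exchange, and the medium volume dwarfs the cell volume. Released T3 is also exactly what your neurons would receive, so extracting the cells isn't necessary.

Then there is the fate of the label. With one radioactive iodine on two equivalent outer-ring positions, D2 gives labelled T3 about half the time, and otherwise labelled iodide plus invisible T3. That halves the T3 signal without obscuring whether it is made. Iodide alone would be weak evidence, but you are resolving T3 itself, with fresh tracer and cell-free blanks to account for impurities and spontaneous breakdown.

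Could the T3 be destroyed as it forms? Cells derived from iPSCs can retain fetal traits, including D3 activity, which would divert T4 to reverse T3 and T3 to T2. However, D3 removes inner-ring iodine, so both products keep their label and appear among the other iodothyronines you already measure. A line that makes and then degrades T3 would look different from one that never makes it.

The culture conditions also favour detection. Selenium supports synthesis of the enzyme, and omitting serum avoids its strong T4 binding. T4 does promote D2 turnover, but tracer amounts should leave plenty of activity, while your excess unlabelled T4 should suppress labelled conversion and show that it is saturable.

Yes, go ahead as it stands. I'm fairly confident that a labelled T3 peak above the blanks, reduced by cold T4 and reproduced across differentiations, will show that a line converts T4 and supplies T3.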